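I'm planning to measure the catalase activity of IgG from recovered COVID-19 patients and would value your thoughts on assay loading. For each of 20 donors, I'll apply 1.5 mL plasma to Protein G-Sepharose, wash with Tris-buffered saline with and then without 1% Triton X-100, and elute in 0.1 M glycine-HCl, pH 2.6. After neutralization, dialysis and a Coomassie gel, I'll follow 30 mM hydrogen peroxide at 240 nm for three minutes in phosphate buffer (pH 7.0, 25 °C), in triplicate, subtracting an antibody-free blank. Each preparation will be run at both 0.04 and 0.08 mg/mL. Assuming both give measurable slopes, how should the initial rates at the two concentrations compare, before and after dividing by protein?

Let's start with what the instrument sees. Peroxide has an extinction coefficient of about 43.6 per molar per centimeter at 240 nm, so 30 mM gives us an absorbance near 1.3 in a 1 cm cuvette. IgG adds roughly 0.1 to 0.2, which is a constant offset and leaves us within the range of a decent spectrophotometer. Oxygen bubbles could distort a fast trace, but they are unlikely to dominate an early, modest slope. With no catalyst present, we would see only the blank's drift at either loading.

Now we count molecules. Our loadings are about 0.27 and 0.53 micromolar IgG, so peroxide is in more than 50,000-fold excess. Both reactions start at the same substrate concentration, and the initial rate is proportional to catalyst whether or not that catalyst is saturated. Substantial depletion or inactivation would bend the trace, so we fit its early linear part.

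What if the antibodies are inactive and a little blood catalase has come through? Protein G and the detergent wash should remove most of it, but catalase is so fast that amounts invisible on Coomassie could give a slope. That matters for attributing the activity to IgG. It doesn't alter the loading comparison, though, because doubling the preparation doubles any contaminant too.

So we expect the blank-subtracted initial rate at 0.08 mg/mL to be about twice that at 0.04 mg/mL for each donor. After dividing by protein, the two specific activities should be about equal, although donors may differ from one another. That agreement would show that we are working in the assay's linear range, without by itself identifying which protein is the catalyst.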